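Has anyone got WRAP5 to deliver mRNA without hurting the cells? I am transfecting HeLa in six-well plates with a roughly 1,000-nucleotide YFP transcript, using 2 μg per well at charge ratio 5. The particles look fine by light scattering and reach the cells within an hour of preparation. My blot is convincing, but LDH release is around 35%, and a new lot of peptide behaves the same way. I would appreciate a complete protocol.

The variable to change is how long the particles sit after mixing. Using them promptly feels like good practice, but fresh particles are not necessarily the gentlest. After one to three months at 4 °C, the same formulation can cause very little leakage and still express well. Free peptide may be taken up by the particles or the tube wall, although neither explanation has been tested.

1. See whether 1 μg per 2 mL well gives enough YFP. That dose is usually tolerated fresh and saves you the wait.
2. If you need 2 μg, work out nanomoles of peptide as 3 × micrograms of mRNA × charge ratio ÷ positive charges per peptide. WRAP5 has five charges, so six wells take 12 μg of mRNA and 36 nmol.
3. Bring each component to the same volume in 5% glucose. Pipette the mRNA into the peptide, let it stand for 30 minutes and sonicate for five minutes.
4. Keep the finished particles at 4 °C for about a month. This is the essential step, and the minimum useful wait is unknown. Save unmixed peptide and frozen mRNA.
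5. Repeat the light scattering before use. Modest growth is normal, so accept 50–90 nm with polydispersity around 0.4 or below. If the sample is heterogeneous, sonicate for another five minutes.
6. Make fresh particles from your saved stocks and apply both batches to the same plate. Leave serum out for four hours, since it nearly abolishes expression if present during uptake, then add it to 10%.
7. At 24 hours, calculate LDH toxicity as 100 × (treated − untreated) ÷ (fully lysed − untreated). Compare YFP on one blot, as separately normalized blots can conceal lost potency.

Use the aged batch if toxicity is lower, preferably well under 20%, and YFP is adequate. If both collapse, suspect lost material. The supporting evidence is sparse, so expect an improvement without counting on its size.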